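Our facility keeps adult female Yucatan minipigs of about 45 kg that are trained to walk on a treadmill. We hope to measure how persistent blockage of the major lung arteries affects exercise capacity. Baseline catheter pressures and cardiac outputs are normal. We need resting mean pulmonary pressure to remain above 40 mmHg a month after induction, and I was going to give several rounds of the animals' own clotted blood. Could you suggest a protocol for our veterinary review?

I would replace the clot with long silk suture. Pigs clear injected clot, so the load would fade before your treadmill tests. Microspheres last but settle too far downstream, and supplementing them with short silk generally leaves pressure modest. Strands of 15 cm remain in the large arteries and become coated with fibrin, most likely after knotting together. They need no accompanying drug or other embolic material.

Start with a small pilot. The evidence is sparse and concerns young males of 25–30 kg, so your animals differ in breed, sex, age and size.

1. Map the pulmonary branches angiographically under anesthesia, using room air and normocapnia to keep pressure readings comparable.
2. Position a long 6 Fr sheath in the left pulmonary artery. Fit a Y-connector instead of the valve, and pass a narrow pressure catheter through it.
3. Lay out thirty sterile size 0 silk strands, each 15 cm long. Load them individually into a saline-filled 10 mL syringe and expel each briskly. Anticipate 15–30, but dose by response.
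4. Finish when mean pulmonary pressure rises above 40 mmHg.
5. A week later, treat the right side distal to its early cranial lobe branch, leaving that lobe perfused. Finish above 45 mmHg.
6. After another week, treat the left again, finishing above 50 mmHg.
7. On every occasion, break off if output declines, mean arterial pressure slips below 60 mmHg or the artery is fully occluded.
8. Reassess after four weeks. The benchmark is about 50 mmHg. For resistance, divide the difference between mean pulmonary and left ventricular end-diastolic pressures by cardiac output, avoiding wedge pressure.

If the pilot undershoots, establish by angiography and necropsy whether the plugs are proximal before changing anything. Tell your veterinarian that fatal acute right ventricular failure remains possible, and agree on separate exercise limits. Describe the model as compensated pressure overload from foreign material, which only partly resembles human thrombus.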